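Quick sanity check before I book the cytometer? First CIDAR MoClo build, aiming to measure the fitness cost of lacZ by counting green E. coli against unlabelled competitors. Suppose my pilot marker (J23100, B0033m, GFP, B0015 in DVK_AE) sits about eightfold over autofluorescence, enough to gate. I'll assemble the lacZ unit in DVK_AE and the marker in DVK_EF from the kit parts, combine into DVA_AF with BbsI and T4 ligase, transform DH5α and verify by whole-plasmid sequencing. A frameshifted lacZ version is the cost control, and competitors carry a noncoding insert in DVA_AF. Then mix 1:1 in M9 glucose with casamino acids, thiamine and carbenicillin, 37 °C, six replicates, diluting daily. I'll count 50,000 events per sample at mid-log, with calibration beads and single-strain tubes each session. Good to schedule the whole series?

Counting by colour works only if nearly every labelled cell lands in the green gate, so let's follow the marker from pilot to competition. GFP has its own cost, but the frameshifted strain carries it too, so comparing the two competitions should largely cancel that. Repeated B0015 terminators could recombine, although DH5α is recA deficient and sequencing checks the starting plasmids. The host's lac genotype matters little for growth on glucose, and both competitors share a backbone and resistance gene.

Now, what does that eightfold signal belong to? Modular assembly treats a promoter as having the same strength wherever we put it, which is reasonable when the part includes enough flanking DNA to buffer it. J23100 is only 35 bases long and begins right at its −35 box. RNA polymerase also contacts DNA upstream of that box, so the neighbouring sequence effectively becomes part of the promoter. In the pilot, that means the A fusion site and vector. In the final plasmid, it means the E site and the end of the lacZ unit. We also change backbone and add a potentially burdensome neighbour.

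Brightness could move either way, but the weak B0033m ribosome binding site leaves little room to fall. As a rough illustration, a threefold drop in GFP would leave us about three times above background, where the distributions could overlap. Dim cells would then count as competitors, and if lacZ expression dims them further, the control would not cancel the error. Sequencing and beads cannot reveal this, and the single-strain tubes would reveal it only once the series had started.

I would hold the full booking for one short run of the finished lacZ and frameshift strains in DVA_AF, alone and mixed 1:1 with the competitor, at mid-log in the competition medium. If both separate cleanly, schedule everything. I am fairly confident that the pilot may not transfer, though much less sure that the signal will actually fall too far.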